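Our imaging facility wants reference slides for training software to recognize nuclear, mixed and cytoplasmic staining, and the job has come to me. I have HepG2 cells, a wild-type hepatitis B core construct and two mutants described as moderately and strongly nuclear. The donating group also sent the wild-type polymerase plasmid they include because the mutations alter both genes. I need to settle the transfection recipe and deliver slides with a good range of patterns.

My instinct is to use equal masses so that nearly every transfected cell gets plenty of both plasmids. But extra polymerase tends to keep core cytoplasmic, and I could lose the moderate phenotype that makes this set useful.

I'll start under one part polymerase to five parts core. That puts polymerase below a sixth of total DNA, or under 100 ng in a 600 ng well. The guideline comes from experience with a single construct in Huh7, so I need to test it in HepG2. I'll fix core at 525 ng and compare 0, 20, 40 and 75 ng of polymerase, filling the gap with empty vector. If the mutants lose nuclear signal along that series, I'll go low for all three constructs.

I also can't label wild type as cytoplasmic in advance, since it may be nuclear before much protein has built up. I'll survey a few doses and fixation times, then use one dose, time and antibody throughout. A Western blot will check comparable expression, and labels will come from blinded scoring.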